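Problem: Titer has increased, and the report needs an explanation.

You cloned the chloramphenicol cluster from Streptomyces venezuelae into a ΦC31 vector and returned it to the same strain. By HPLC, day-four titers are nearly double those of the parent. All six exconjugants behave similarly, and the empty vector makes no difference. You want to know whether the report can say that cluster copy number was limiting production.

Possible causes: The gain could come from the additional copy, its location, or both. The ΦC31 site lies in the chromosome core, in different surroundings from the native cluster. Neither consistent clones nor a neat doubling separates these causes, and the empty vector tests only the backbone and site disruption.

Remedy: The decisive control is a strain whose only cluster sits at the integration site. It may produce as much as your two-copy strain, or no more than the parent.

1. Delete the native cluster and confirm that chloramphenicol disappears. Where feasible, remove everything the construct carries, so that regulatory and resistance genes do not end up duplicated.
2. Integrate the same construct into the deletion strain and the parent. Use DNA cloned from that parent, or sequence it to exclude differences.
3. Verify copy number and position by pulsed-field electrophoresis with Southern blotting and junction sequencing. High producers may have additional insertions at secondary sites.
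4. Ferment several independent clones of each type beside the parent and empty-vector control. Compare whole distributions.
5. Label the empty-vector titer E, the relocated single-copy titer R and the two-copy titer D. R − E measures relocation, and D − R measures the effect of also having the native copy. R near E with D above both supports dosage. R near D means relocation suffices, though precursor supply might cap both. An intermediate R suggests both contribute.
6. Follow biosynthetic, regulatory and resistance transcripts over time. Increased expression fits either cause, so it cannot replace step 5.

Evidence for position effects in native producers is sparse, and results vary between labs, so check your strain before asserting either cause. Until then, report that the integrated cluster raised titer, that the vector alone does not explain it, and that copy number, chromosomal context or both may be responsible.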